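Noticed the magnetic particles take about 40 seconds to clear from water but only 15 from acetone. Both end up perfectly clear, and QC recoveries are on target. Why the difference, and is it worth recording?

The difference comes from viscosity, and nothing is wrong. Particles move towards the magnet at a speed set by the magnetic pull against the liquid's drag. At room temperature, water has a viscosity of about 0.9 mPa·s and acetone about 0.3, so you would expect acetone to clear roughly three times faster. Your ratio of 2.7 is very close to that. The particles may also cluster differently in the two solvents, but you don't need that to explain your timings.

It is worth a line in the method, mainly so that nobody uses the acetone timing for an aqueous step and pours away beads. I would do the following:

- Record both clearing times along with the particle lot and mass, liquid volume, tube and magnet. Distance from the magnet strongly affects the time, so a wider tube or different rack can change it considerably.
- Set the waits with some margin, such as 60 to 90 seconds for water and 30 seconds for acetone, and require a clear liquid before removing it.
- Allow longer for cold samples and water-alcohol mixtures. Water straight from the fridge and 50% methanol are both roughly 1.7 times as viscous as room-temperature water.

The times also make a handy check on new lots or ageing stock. If clearing ever takes about twice as long under the same conditions, or leaves a brown haze, run a QC before committing samples, as there may be fines or oxidised particles. With clear supernatants and recoveries on target, you can carry on as you are.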